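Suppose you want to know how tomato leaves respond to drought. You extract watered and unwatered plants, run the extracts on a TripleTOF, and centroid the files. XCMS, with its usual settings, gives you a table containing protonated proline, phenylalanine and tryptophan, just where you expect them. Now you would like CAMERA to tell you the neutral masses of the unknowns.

Those familiar peaks prove less than you think. CAMERA needs two related ions per compound, and centWave's default prefilter drops any trace without three scans reaching 100. On this instrument, that can erase most adducts and fragments while sparing protonated ions. So begin with `prefilter = c(0, 0)`. Group by retention time, and go gently on peak-shape correlation, since real adducts can differ in shape. Then find your amino acids' companions in the raw spectra, and accept only settings that keep them. Intensity scales vary, so try the filter both ways.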